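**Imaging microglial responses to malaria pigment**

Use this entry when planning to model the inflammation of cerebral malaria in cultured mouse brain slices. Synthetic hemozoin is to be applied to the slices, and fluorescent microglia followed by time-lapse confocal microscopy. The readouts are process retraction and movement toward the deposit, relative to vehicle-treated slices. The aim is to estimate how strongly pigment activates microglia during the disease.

1. **Use crystals made by slow, stirred acidification and 18 hours of unstirred heating at 70°C.** Rushed precipitation produces nanocrystals, which are more stimulatory by mass than parasite-sized synthetic crystals in a mouse macrophage line. That is grounds for testing microglia, whose ranking could differ.
2. **Confirm a uniform 0.8–1.0 µm size by scanning electron microscopy.** Both kinds of crystal show the characteristic infrared bands.
3. **Image any doubtful lot beside a verified one at several doses.** A vehicle control cannot expose a lot effect. Replace a lot that differs on repeat runs, and approve it only for readouts where both give similar, clear responses.
4. **Give matched slices natural pigment at an equal heme dose.** Any claim about disease rests on this step. Synthetic material cannot be treated as an upper limit, because uncharacterized acid precipitates can fall short of natural pigment in macrophage lines and monocytes.
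5. **Decide separately for retraction and movement,** since agreement on one does not cover the other. Where responses match, run the series with synthetic crystals. Elsewhere, document the mismatch and repeat the central recordings with natural pigment.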